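A few nanolitres of plasmid, placed in a medaka egg's yolk instead of its cytoplasm, can give about three times the protein. I read that this depends on the promoter, possibly through its activity around the yolk. Constructs that tie at the usual site can be far apart at the other.

I've also been reading about flies in sealed microplates. Weekly plate changes suit one strain while others die early, probably from condensation, and more frequent changes help them. Both routines conceal what some candidates can do under other conditions.

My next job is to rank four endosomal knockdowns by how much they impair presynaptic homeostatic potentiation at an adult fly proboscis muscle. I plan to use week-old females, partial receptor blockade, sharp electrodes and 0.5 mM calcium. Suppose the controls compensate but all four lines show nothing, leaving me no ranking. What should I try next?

That would be another tie obtained at a single setting, where candidates outside their working ranges can look equally hopeless. Bath calcium is my injection site or plate schedule. I might call all four genes essential when some are needed only in that saline. In larvae, total failure at 0.3–0.5 mM can give way to compensation at 1.5 mM. Since nobody knows why, I can only suspect it in adults.

I'll therefore retest every line and the controls near 1.5 mM, with and without blocker, holding magnesium steady and using voltage clamp if the muscle permits. For lines that recover, I'll add 0.7 and 1.0 mM to locate the transition. Before blaming induction in any line, I'll also block receptors in low calcium, raise it to 1.5 mM and record straight away. Full compensation then would point me to a problem in expressing potentiation.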